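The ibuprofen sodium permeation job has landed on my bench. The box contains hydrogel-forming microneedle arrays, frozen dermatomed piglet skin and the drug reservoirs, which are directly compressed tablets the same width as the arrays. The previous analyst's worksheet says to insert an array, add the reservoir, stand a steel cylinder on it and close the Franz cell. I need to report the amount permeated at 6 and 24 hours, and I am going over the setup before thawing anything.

Will the cylinder keep the needles in? I would worry if I were flooding the donor with a liquid, because a loose permeable weight can let an array lift before it swells. I would then clamp a grid over a spacer. These reservoirs are tablets, though, so the load passes straight through a solid onto the backing, and no liquid has to get past it.

I will follow the worksheet: press each array in for 30 seconds, add the tablet and cylinder, and close the cell. At the end I will check as usual for swollen, embedded needles.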